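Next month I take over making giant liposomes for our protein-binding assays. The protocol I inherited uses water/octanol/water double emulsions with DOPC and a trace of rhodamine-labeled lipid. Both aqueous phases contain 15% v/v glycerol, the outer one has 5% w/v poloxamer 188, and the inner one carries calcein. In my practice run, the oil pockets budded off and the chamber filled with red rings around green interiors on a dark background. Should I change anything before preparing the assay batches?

Keep the protocol as written, including the 5% poloxamer. That concentration becomes a concern in recipes without glycerol, where it can rupture vesicles as the octanol pulls away. Even there, labs see anything from almost no survivors to routine success, for reasons not yet known, so one tests a small batch and tries 0.1% w/v only if it ruptures. Your solutions contain 15% glycerol, and such recipes can work well at 5%. Your green interiors and dark background also show that the membranes are holding.

Proceed with ordinary production and quality control:

1. Prepare fresh solutions at the inherited concentrations. Filter the aqueous phases and check that their osmolarities are closely matched.

2. Use the chip design, surface treatment and pressures from your practice run. Wait for steady droplet formation before collecting.

3. Give the oil pockets the same time to detach as before, and take your sample away from the octanol, which floats.

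4. Image a small aliquot of every batch in both fluorescence channels, since performance can differ between setups and operators. Count red rings that have green contents and no oil cap. Brightfield misses vesicles, and free oil alone does not show that any survived.

5. Record the diameters, the fraction still capped and the background brightness, so that you will notice any drift from your practice run.

6. Establish that the membranes are single bilayers by adding α-hemolysin to one aliquot. It should lose calcein while an untreated aliquot stays bright.

7. Match the osmolarity of your protein solution to the suspension, and run a buffer-only control to make sure that the addition itself causes no leakage.

Hold the formulation constant across the assay series. Changing the surfactant or adding charged lipid would mean validating a new preparation, and could alter the binding you want to measure, with no fault to correct.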